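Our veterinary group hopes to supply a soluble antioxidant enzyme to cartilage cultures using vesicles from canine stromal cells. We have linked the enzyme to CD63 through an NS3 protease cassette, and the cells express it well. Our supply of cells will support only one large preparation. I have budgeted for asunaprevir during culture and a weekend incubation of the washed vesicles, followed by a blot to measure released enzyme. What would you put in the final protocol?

Grow the large preparation without asunaprevir, and cancel the weekend incubation. Whatever is still attached at isolation is likely to stay attached, so inhibition would spend your cells on tethered enzyme. The drug also seems unnecessary, as cleavage is apparently slow enough to let some fusion reach budding vesicles first.

Support for this comes from blots of a single cargo in a human line, so begin with a small pilot:

1. Set up serum-free cultures at 37°C with the fusion alone, the fusion plus 3 µM asunaprevir, and unanchored enzyme.
2. After 48 hours, recover vesicles at 4°C using differential centrifugation, an iodixanol gradient and a PBS wash.
3. Probe cells and vesicles for the enzyme. Divide the free band by the free and fusion bands combined, and also normalize the free band to particle number.
4. Confirm that proteinase K digests the free enzyme only when detergent is included.

If little is released, alter the culture conditions or try a DnaB mini-intein modified for C-terminal cleavage. Assess cartilage delivery separately, because endosomal escape may limit it.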